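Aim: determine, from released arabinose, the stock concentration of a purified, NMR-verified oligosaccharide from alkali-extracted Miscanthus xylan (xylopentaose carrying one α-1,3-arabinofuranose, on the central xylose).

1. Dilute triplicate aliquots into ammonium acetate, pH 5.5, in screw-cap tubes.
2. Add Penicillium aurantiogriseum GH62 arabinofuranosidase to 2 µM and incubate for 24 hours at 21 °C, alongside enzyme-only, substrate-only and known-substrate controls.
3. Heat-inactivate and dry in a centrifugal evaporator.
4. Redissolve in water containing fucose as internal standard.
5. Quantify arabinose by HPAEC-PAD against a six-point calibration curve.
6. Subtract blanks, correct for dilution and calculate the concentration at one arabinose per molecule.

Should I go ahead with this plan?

The calculation holds if each molecule releases exactly one arabinose, which makes enzyme specificity the main consideration. GH62 enzymes remove α-1,2- or α-1,3-linked arabinofuranose from singly substituted xylose, including internal residues of short oligosaccharides. Doubly substituted xylose or a further substituent on the arabinose could block release, but the NMR-verified structure excludes these. Alkaline extraction should also have removed ferulate and acetyl esters.

Incomplete digestion at 21 °C is conceivable, but 2 µM enzyme for 24 hours is a generous treatment for a small, soluble substrate, and pH 5.5 suits a fungal enzyme of this family. The known-substrate control would reveal an inactive preparation. Arabinose introduced with the enzyme or already free in the stock is covered by the two blanks. Any trace xylanase activity would alter the backbone without creating additional arabinose.

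Losses during workup also appear unlikely to matter. Arabinose is not volatile, and although reducing sugars can react with ammonia, very little free ammonia is present during brief heating at pH 5.5. Ammonium acetate is largely removed under vacuum, leaving little to disturb the chromatography. Fucose added after drying cannot correct for earlier losses, but there is no precipitation or cleanup step in which appreciable loss would be expected.

Finally, the released furanose equilibrates in water to the same mixture of forms as the arabinose standard, so their detector responses should match. Fucose is absent from the substrate and normally separates well from arabinose by HPAEC, while xylopentaose is retained much more strongly. Measuring the monosaccharide also avoids needing a response factor for the intact oligosaccharide.

None of these risks appears large enough to justify a change. The method is very likely to give a sound stock concentration at one arabinose per molecule, so go ahead as planned.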